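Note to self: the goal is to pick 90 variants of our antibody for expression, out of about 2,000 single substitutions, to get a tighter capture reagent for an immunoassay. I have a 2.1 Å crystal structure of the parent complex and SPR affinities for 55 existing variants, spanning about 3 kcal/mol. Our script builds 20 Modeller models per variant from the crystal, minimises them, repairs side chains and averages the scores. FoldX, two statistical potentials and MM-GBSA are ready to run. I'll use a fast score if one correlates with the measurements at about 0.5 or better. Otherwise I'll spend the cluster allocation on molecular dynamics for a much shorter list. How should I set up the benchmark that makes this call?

I have 55 measured variants spanning about 3 kcal/mol, which should comfortably exceed ordinary SPR error. A correlation of 0.5 on that many points has an interval of roughly 0.3 to 0.7. That is adequate for a rough decision about enriching 90 picks, though too coarse to rank four similar scores. The 2.1 Å structure should define most interface side chains well enough.

Every score, however, would inherit its coordinates from my script. Modeller rebuilds the complex from restraints, moving atoms even far from the substitution. Most single substitutions change little beyond their neighbours, so I risk replacing good experimental packing with modelling errors as large as the energies I want. Averaging 20 models reduces random scatter, but cannot restore contacts that are consistently lost, and minimisation and repair need not recover them.

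All four scores could therefore fail together because of their shared input. I would read that as a failure of fast scoring and spend the allocation on dynamics unnecessarily. Backbone rearrangement could favour rebuilding for a few glycine, proline or bulky substitutions, but that hardly justifies it for all 2,000. Mutating the crystal directly is cheaper and preserves more of what I know.

For that route, I would repair the crystal once, hold the backbone fixed, repack around each substitution and calculate the binding score relative to an identically treated parent. MM-GBSA would need a brief restrained minimisation. A remaining danger is that a few destructive hotspot mutations carry the correlation, whereas I need to recognise improvements.

I will benchmark all four scores on these crystal-based mutants, using Spearman correlation against measured binding free energy changes, with the existing Modeller script run on the same 55 as a comparison. I will also check that the best score still ranks usefully without the worst binders. If it reaches about 0.5 and survives that check, it picks the 90, and only otherwise do I fund dynamics. I am fairly confident that crystal-based scoring is the fairer test, but unsure whether it will pass.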